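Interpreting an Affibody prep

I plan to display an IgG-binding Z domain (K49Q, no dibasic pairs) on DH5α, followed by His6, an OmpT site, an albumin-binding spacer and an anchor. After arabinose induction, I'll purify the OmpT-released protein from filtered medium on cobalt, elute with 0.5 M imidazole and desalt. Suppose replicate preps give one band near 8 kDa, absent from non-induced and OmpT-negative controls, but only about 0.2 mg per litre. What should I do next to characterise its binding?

Let's ride along with the Z domain. It reaches the surface, folds and meets OmpT. Could it be clipped internally? We have removed the favoured dibasic target, and one band near 8 kDa fits Z plus His6, with the spacer left behind. Its dependence on induction and OmpT supports the intended release.

It then spends hours in medium, binds cobalt and meets imidazole. Would it still be folded? Z is a robust, cysteine-free helical bundle that refolds readily, so lasting damage is unlikely. Low yield more probably reflects limited display or release. And 0.2 mg is roughly 25 nmol, enough for 25 ml at 1 µM, so we have plenty.

The number we could misjudge is concentration. With no tryptophan, Z absorbs weakly at 280 nm, and residual imidazole could inflate the reading, shifting our apparent affinity proportionally. Thorough desalting and a peptide-based assay handle that.

We can go straight to SPR with this prep. Let's immobilise human IgG1 or its Fc at low density, flow Z at roughly 1 to 500 nM, and subtract a reference surface, ideally running ordinary Z alongside. We should expect specific, reversible binding with a dissociation constant of roughly tens of nanomolar.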